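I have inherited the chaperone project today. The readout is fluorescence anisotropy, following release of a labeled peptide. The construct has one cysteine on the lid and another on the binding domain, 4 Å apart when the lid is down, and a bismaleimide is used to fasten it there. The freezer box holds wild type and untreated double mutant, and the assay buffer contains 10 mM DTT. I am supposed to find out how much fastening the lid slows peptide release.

The 4 Å spacing catches my eye. Those thiols could have bonded to each other already, and I cannot trust 10 mM DTT to separate them. I should expect slow release from the untreated mutant too, which would make the lid look unimportant.

I need a reference that reductant cannot open, so I will reduce some mutant, desalt it and crosslink immediately. Then I will measure release from that, untreated mutant and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Faster release from the untreated mutant alone would suggest a disulfide opening. Changes everywhere would suggest a general DTT effect.

I want the gentlest treatment at which the rate ratio levels off. My opening guess is 100 mM, pH 8, for 30–60 minutes at room temperature. The chosen concentration stays in both cuvettes to prevent reoxidation. If the dye misbehaves, I will make a single-cysteine control.

The precedent is only one helicase, so I will acid-quench an assay sample, alkylate it in denaturant and check by mass spectrometry.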